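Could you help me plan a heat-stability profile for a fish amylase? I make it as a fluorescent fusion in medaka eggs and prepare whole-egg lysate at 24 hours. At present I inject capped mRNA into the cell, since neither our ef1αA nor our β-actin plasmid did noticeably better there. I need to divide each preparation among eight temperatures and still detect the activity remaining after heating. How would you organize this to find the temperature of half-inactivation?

Raise your starting activity first, because it determines how far you can follow the decline. Your constructs looked interchangeable because you compared them in cytoplasm. Yolk injection lifts ef1αA output about three and a half times, while doing little for mRNA and nothing for β-actin. A whole-egg preparation captures that extra protein.

1. Combine the amylase fusion in an ef1αA Ds plasmid, at 10 ng/µL, with Ac transposase mRNA at 100 ng/µL.
2. Place 2–4 nL in the yolk at the one-cell stage. Use a quarter more eggs to cover the modest increase in mortality.
3. Include a cytoplasmic group the first time and compare amylase activity per unit of total protein. The size of the benefit is known only for a reporter in one strain.
4. Keep the eggs at 28°C for one day, then homogenize the fluorescent ones without removing yolk, beginning with 40 per 50 µL.
5. Heat aliquots of cleared lysate for equal times, cool them, and assay at one temperature. Subtract matching uninjected blanks and find where activity falls to half the unheated value.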